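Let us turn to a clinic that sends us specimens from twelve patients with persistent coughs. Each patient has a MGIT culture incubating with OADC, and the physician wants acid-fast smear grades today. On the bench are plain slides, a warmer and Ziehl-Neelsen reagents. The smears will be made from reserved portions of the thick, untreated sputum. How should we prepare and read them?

You may remember that smears of liquid culture tend to wash off after heat alone. For those, we follow heat with UV-C so that the broth's albumin becomes an adhesive. But look at what goes on these slides. It is untreated sputum, whose mucus and protein adhere well with ordinary fixation. The broth stays in the incubator. We therefore use the routine method, especially since UV can weaken acid-fast staining and would need separate validation on direct specimens.

With your usual respiratory specimen precautions, label a slide and pick a purulent portion. Spread it evenly over about 1 by 2 cm, let it air-dry completely, and fix it at 65°C for 2 hours. Remember that fixed bacilli may still be alive. Put known positive and negative slides in the same run.

Flood the smear with carbol fuchsin, heat it until it steams, and leave it for 5 minutes without letting it boil or dry. Rinse gently with water. Decolorize with 3% acid-alcohol for about 3 minutes, and rinse again. Counterstain with methylene blue for 1 minute, give it a final rinse, and dry it in air.

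Read your controls first, and then examine the patients' slides under oil at 1,000×, looking for red rods against blue. If you find none in at least 100 fields, report that no acid-fast bacilli were seen. For 1 to 9 in 100 fields, give the exact number, and for 10 to 99, report 1+. Report 2+ for 1 to 10 per field over 50 fields, and 3+ for more than 10 per field over 20 fields.

Send those grades today. A negative smear does not exclude infection, and a positive one does not identify the species, so let the cultures continue.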